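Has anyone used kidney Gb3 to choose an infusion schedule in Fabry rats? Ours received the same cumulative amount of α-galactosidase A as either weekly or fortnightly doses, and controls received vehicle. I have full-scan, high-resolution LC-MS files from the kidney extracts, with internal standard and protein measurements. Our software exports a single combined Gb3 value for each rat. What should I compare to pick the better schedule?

Split Gb3 into species with zero, one and two extra ceramide hydroxyls before summing anything. In Fabry mouse kidney, enzyme leaves the latter two classes almost untouched, so including them shrinks apparent differences between treatments.

That pattern needs verifying in rats, so calculate 100 × treated/vehicle for each normalized class sum. If the hydroxylated classes stay near 100%, compare schedules on the non-hydroxylated sum, using a ratio of geometric means with a confidence interval. Report the other classes separately either way, because they are still storage, and a schedule that lowers them would be worth knowing about.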